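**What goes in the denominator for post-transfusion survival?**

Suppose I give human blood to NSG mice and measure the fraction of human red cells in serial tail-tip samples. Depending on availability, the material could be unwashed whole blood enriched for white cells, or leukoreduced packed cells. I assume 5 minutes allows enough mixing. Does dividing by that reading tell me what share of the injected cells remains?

**Best answer:** It doesn't for either product, and your choice of product matters most.

The enriched whole blood can give red cell frequencies that go up for 2–4 hours. Dividing by a temporarily low reading then inflates the later points, sometimes beyond 100%. Proposed explanations include the return of sequestered cells and undercounting due to transient clumps or poor tail perfusion, but none is established.

Leukoreduced packed cells simply decline, which makes them a practical way to follow clearance. However, selective removal is already under way before 5 minutes, and normalizing erases it from view.

What you can calculate is relative survival, 100 × F(t)/F(baseline), where F is the human red cell frequency. Choose one baseline time between 2 and 10 minutes for every animal. Packed cell frequencies peak at about 1–3 minutes, so pick 2 if early loss matters. Sampling sooner is not a proven fix for whole blood.

Go with the packed cells at matched doses, include early bleeds, and publish F itself alongside the normalized curve.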